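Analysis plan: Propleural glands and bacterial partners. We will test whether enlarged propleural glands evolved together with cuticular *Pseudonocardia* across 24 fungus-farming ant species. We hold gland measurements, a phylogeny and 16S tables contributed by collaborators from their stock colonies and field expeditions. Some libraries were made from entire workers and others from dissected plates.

Carrier status will come only from field-preserved cuticles. Glands probably feed newcomers in captivity, so stock colonies could create the very correlation we are testing, however faithfully *Acromyrmex* keeps its own strains. Entire workers can contribute nearly identical gut *Pseudonocardia*.

Species whose field plates are consistently positive across colonies will be carriers. Those with adequately sampled negative field plates will be noncarriers, with any captive positives reported as probable laboratory acquisition. Species represented only by stocks or entire workers will be unknown. We will then fit the phylogenetic model, coding sporadic carriers both ways.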